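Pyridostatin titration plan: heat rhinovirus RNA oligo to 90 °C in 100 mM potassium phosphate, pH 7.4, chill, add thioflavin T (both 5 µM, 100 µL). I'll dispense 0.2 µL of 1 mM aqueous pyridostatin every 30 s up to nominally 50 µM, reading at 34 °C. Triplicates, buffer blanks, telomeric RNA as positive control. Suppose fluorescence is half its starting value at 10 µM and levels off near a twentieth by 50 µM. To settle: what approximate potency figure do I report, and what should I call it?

If my figure proved wrong despite good blanks and a good telomeric control, I would first suspect something that lowers fluorescence with every dose, such as added water. Each 0.2 µL adds about 2 µM pyridostatin, so I reach 10 µM after 1 µL and nominally 50 µM after 5 µL. That is about 1% and 5% dilution, against signal losses of 50% and 95%. I would need something like a doubling of volume to explain the midpoint, so I can dismiss this.

Next I wonder about equilibration, because I reach the midpoint in only two and a half minutes, and the viral RNA might exchange more slowly than the telomeric control. Stacked dyes generally exchange quickly at micromolar concentrations, so I expect little lag. Pausing one well at 10 µM would reveal any continuing fall.

The error no control would flag is calling the midpoint a binding constant. Pyridostatin is competing with dye, and with 5 µM RNA a substantial share of the added drug may be bound. The midpoint therefore reflects site number and dye affinity as well as drug affinity, and the true dissociation constant could be much lower.

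I would report an apparent half-maximal thioflavin T displacement concentration, DC50, of about 10 µM, or two equivalents per RNA, with about 95% maximal signal loss. Correcting for dilution and the residual plateau barely moves it. I would state the RNA and dye concentrations, buffer, temperature and dosing interval alongside it, and would not call it a Kd or an antiviral potency.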